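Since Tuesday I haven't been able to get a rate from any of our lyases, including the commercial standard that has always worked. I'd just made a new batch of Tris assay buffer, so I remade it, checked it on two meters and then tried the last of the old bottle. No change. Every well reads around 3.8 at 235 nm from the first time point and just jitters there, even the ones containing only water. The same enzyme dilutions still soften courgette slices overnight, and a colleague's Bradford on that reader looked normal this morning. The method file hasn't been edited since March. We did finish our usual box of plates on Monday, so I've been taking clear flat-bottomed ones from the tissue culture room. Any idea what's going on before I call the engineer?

It's almost certainly the plates, so hold off on the engineer. Tissue culture plates are polystyrene, which is essentially opaque at 235 nm, and your usual box was presumably UV-transparent. A reading of 3.8 means hardly any light reaches the detector, so the jitter is just noise. Bradford works because polystyrene is clear at 595 nm, and the courgettes show that your enzymes are active.

To confirm it, read an empty tissue culture plate at 235 and 595 nm, then read the empty carrier if the instrument allows. Only the plate at 235 nm should be very high. If the empty carrier is too, or water in a proper UV plate still reads 3.8, call the engineer about the lamp or UV optics.

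Reorder from the old box's label, or choose UV plates such as Greiner UV-Star, checking that the stated range covers 235 nm. Meanwhile, borrow a UV or quartz plate, or use a quartz cuvette in a spectrophotometer. You can also run reactions in the tissue culture plates and transfer timed samples to a NanoDrop.

Subtracting blanks won't rescue this week's readings, so repeat those runs, starting with the commercial standard. Your buffers should all be fine to keep.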